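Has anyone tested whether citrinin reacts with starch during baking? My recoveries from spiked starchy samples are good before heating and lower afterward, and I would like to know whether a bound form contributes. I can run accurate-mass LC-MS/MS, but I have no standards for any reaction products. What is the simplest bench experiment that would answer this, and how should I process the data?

Two choices matter most: use real starch followed by amylase, and subtract CO₂ when calculating your targets.

You will see methyl glucoside used successfully as a starch mimic for other mycotoxins. With citrinin, it can eat up the parent and leave next to nothing identifiable, and nobody knows why. You could therefore miss binding altogether, or mistake degradation for it.

Set up three vials, each holding 100 mg soluble starch, 100 µL water and 200 µL of 1 mg/mL citrinin in acetonitrile. Carry controls lacking either starch or toxin through everything. Let the solvent evaporate overnight, then give the open vials 60 minutes at 140 °C.

Next, add 2 mL water plus 100 µL heat-stable α-amylase and keep them at 95 °C for half an hour, shaking now and then. Once they cool, pipette 200 µL supernatant into 800 µL acetonitrile and spin at 15,000 g for 10 minutes. Bring the liquid to 40% acetonitrile with water and inject on a reversed-phase column using positive electrospray.

You will hardly see the ordinary ester. Search instead for citrinin plus sugar minus both water and CO₂. The protonated ions are 369.1544 (one glucose), 531.2072 (two) and 693.2600 (three, less secure). Another water loss from 369 gives 351.1438, normally the smaller signal in digests. Multiple isomer peaks are normal.

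Filter for mass error within 5 ppm, retention earlier than citrinin, intensity over twice the starch blank and absence from the toxin-only vial. Then check MS/MS for 207.102.

The supporting evidence is thin and includes no NMR, so make your own positive control by dry-heating 20 µg citrinin with 200 µg glucose for 10 minutes at 160 °C. With ¹³C₆-glucose, the products should move up 6.020 Da.

Finally, a citrinin calibration curve will probably underestimate the conjugates, and finding them says nothing about whether they are toxic.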